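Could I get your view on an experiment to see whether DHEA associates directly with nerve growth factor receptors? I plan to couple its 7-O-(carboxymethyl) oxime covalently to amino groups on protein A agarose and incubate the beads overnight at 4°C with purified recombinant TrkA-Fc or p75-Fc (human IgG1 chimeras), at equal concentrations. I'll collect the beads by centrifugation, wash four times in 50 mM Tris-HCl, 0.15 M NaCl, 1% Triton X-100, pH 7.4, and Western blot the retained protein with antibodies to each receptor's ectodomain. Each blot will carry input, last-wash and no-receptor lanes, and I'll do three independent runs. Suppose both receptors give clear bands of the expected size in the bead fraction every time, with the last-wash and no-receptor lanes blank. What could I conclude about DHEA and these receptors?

The difficulty lies in what else is on the beads. Protein A binds human IgG1 Fc with roughly nanomolar affinity, and both of your receptors carry that Fc. An overnight incubation followed by washes at pH 7.4 in 0.15 M salt and Triton is essentially a standard immunoprecipitation, so both chimeras should be retained whether or not DHEA is present.

Coupling the steroid to amino groups could modify some protein A lysines and lower its capacity, but it would have to destroy virtually all Fc binding to remove the problem. Each protein A molecule has several binding domains, and a Western needs only nanograms of retained receptor, so substantial capture is very likely to remain.

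Your controls would not reveal this. A blank last wash shows that unbound protein has been cleared, and a blank no-receptor lane shows that the bands are not bead material detected by the antibodies. The ectodomain antibodies identify the protein without showing which end of it was held, and Fc capture would reproduce perfectly across three runs.

You could therefore conclude nothing about DHEA binding, either for or against, because those bands are what protein A alone would give. I would couple the oxime to a support without protein A, such as amino-functionalized agarose, and preferably use ectodomains without Fc. Compare these with mock-coupled, identically blocked beads and beads bearing an unrelated steroid, and include Fc alone or an irrelevant Fc chimera if you keep the fusions. Then test whether excess free DHEA reduces retention relative to vehicle. Receptor-specific retention that needs the immobilized steroid and is competed by free DHEA would support direct association.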